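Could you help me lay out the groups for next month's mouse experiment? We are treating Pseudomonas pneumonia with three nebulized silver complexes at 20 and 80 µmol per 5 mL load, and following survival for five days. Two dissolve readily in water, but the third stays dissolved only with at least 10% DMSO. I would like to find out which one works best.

Run the soluble pair in water and the third in 10% DMSO, with a simultaneous infected sham for each vehicle. Using DMSO throughout looks fairer, but it may abolish high-dose protection and turn the dose response backwards. Support for this is still slim, so add bridging groups receiving the soluble pair in DMSO at both doses, or at 80 µmol alone if mice are short. Subtract the matching sham's survival from each group's, then compare those benefits between vehicles using confidence intervals. If they differ, compare the third complex with the others only as a formulation.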